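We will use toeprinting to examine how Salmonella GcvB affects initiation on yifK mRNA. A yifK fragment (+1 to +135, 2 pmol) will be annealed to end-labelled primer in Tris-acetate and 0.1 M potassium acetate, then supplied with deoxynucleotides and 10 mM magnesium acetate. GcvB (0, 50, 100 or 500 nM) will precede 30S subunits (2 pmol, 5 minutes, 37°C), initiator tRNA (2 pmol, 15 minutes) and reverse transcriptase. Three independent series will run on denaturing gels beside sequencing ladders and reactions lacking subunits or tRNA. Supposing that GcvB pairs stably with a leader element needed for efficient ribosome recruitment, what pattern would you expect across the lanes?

The toeprint arises when a 30S subunit, locked onto the start codon by initiator tRNA, stops reverse transcriptase about 15 nucleotides downstream of the A of the AUG. Potassium acetate and 10 mM magnesium support both this complex and RNA pairing, and adding GcvB first lets it occupy the leader before the subunits arrive.

GcvB could also weaken the signal by tying up 30S subunits nonspecifically. To mimic targeted inhibition, it would have to hold a large share of them throughout the incubation. Loose RNA binding should compete poorly with a tRNA-stabilised initiation complex, and your highest dose is only a few times the subunit concentration in a typical reaction, so I would expect a minor contribution. A GcvB variant lacking the pairing region would confirm specificity.

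The duplex could itself stop reverse transcriptase, but it lies upstream of the start codon. The enzyme meets any bound ribosome first, so a duplex stop would give a longer cDNA that cannot be confused with the toeprint.

Stoichiometry matters more for the shape of the titration. If your volume is 10 µL, the mRNA is 200 nM, so 50 and 100 nM GcvB could cover at most a quarter and a half of it. Only 500 nM would be in excess.

I would therefore expect a clear toeprint at about +16, counting the A of the AUG as +1, in the complete reaction without GcvB. It should weaken modestly at 50 and 100 nM and be faint or absent at 500 nM, without changing position. Lanes lacking subunits or tRNA should show essentially no toeprint, although intrinsic RNA pauses will persist. The lost signal should reappear as full-length cDNA or as a GcvB-dependent stop near the downstream edge of the duplex. That pattern would support GcvB blocking initiation complex formation.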